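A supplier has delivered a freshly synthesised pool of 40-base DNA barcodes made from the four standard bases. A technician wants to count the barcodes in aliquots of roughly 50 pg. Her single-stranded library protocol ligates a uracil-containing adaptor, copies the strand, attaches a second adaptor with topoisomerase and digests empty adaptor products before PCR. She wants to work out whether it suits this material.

Keep the digestion: add 1 µL each of uracil-DNA glycosylase and APE 1 per 50 µL PCR mix, and incubate at 37°C for 15 minutes before fill-in.

This follows from where uracil sits. Dimers carry the adaptor's uracil, so the enzymes cut them. Ancient inserts also carry uracil, formed by cytosine deamination, so digestion can erase their 3′ C-to-T signal. Fresh barcodes contain negligible uracil and have no such signal to lose. The remaining concern is dimers overwhelming a tiny input, which digestion handles well. Her protocol suits the job.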